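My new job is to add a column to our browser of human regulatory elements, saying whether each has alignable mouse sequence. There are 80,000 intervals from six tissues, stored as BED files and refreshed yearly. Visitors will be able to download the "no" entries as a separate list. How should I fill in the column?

A "no" is a claim of absence, and all that software can tell me is that it found nothing. Any search that filters its matches loses some real ones, and which ones depends on its rules.

If I fill the column from liftOver alone, the gaps in its chains become my "no" entries, even at permissive settings. The download would be too long, and visitors would treat alignable elements as lacking a counterpart.

So "no" must require failure in both pairwise chains and an independently built multispecies alignment. I'll run liftOver with minMatch at 0.1, then query mammalian EPO on matching assemblies, accepting one or more bases aligned to mouse bases. Either success earns a "yes". I'll record which source placed each interval, spot-check gene order around those that only EPO places, and label the download "not alignable by either method".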